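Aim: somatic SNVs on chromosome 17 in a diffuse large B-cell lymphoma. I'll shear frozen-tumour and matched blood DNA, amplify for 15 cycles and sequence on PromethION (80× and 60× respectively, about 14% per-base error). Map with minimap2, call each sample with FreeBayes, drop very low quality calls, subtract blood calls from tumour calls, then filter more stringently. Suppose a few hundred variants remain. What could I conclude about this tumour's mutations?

It helps to compare the expected signal with the opportunities for error. Chromosome 17 is about 83 Mb, so a rough lymphoma burden of a few mutations per megabase gives a few hundred true SNVs. Your count would look reassuring, but two other sources could each supply as many.

The chromosome carries roughly 100,000 inherited SNVs, and subtraction treats any that go uncalled in blood as somatic. Missing just 0.3% in blood while detecting them in tumour would leave about 300. With accurate reads, 60× would make such misses rare. At 14% error, using a caller designed for short, accurate reads, a miss rate of several percent is plausible, giving thousands. Dropping weak blood calls before subtraction adds to this, and stringent filtering afterwards won't cure it, because these are real variants with good tumour support.

Nanopore errors also recur in particular sequence contexts, especially around homopolymers, so depth does not average them away. Subtraction removes artefacts called in both samples, but leaves those that cross the threshold only in the tumour. One surviving error per 100,000 bases would give about 800 calls. Errors from 15 PCR cycles should matter much less, since with adequate input they seldom reach a substantial allele fraction.

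You could therefore conclude very little about this tumour's mutations. The list probably contains some real ones but is likely to be dominated by sequencing artefacts and missed germline variants, and its length mainly reflects your filters. It would not establish burden, signatures or drivers, or exclude a TP53 mutation. Check each candidate directly in the blood reads, remove common population variants, and use strand balance and haplotype phasing to reject errors. Then confirm the survivors in both samples with accurate sequencing before calling them somatic.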